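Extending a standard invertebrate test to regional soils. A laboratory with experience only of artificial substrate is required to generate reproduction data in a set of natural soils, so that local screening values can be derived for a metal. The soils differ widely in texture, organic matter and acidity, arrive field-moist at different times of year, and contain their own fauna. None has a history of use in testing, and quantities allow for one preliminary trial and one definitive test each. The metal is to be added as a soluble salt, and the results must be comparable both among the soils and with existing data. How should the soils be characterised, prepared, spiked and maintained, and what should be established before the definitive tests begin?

Treat every soil identically, leave its natural pH alone, and spend the preliminary trial establishing that the animals reproduce in it. As each arrives, defaunate it with two freeze and thaw cycles at −20 °C while still moist. Then air-dry it, sieve to 2 mm, homogenise and store it, so that all can be tested together. Measure texture, organic carbon, pH in 0.01 M calcium chloride, effective cation exchange capacity, water holding capacity, background metals and, ideally, iron and aluminium oxides.

Set moisture for each soil. For earthworms, use water retention curves to match the suction of your artificial soil, about pF 1.6 (−40 hPa). This often takes 65 to 80% of holding capacity, and the usual 40 to 60% can leave fine soils too dry because they hold water tightly. Confirm the level in the preliminary trial, as it is not a proven optimum. For other animals, start near 50% and adjust until moist and crumbly. Incubate slightly moist for a week before spiking. Mix in the salt used in the existing data, dissolved in part of the water, add the rest to each vessel without stirring, and equilibrate for a fixed period, commonly one to two weeks. Salt additions acidify soil and raise salinity, so record pH and conductivity and include a counter-ion control matched to the top dose. Leaching and ageing give more realistic thresholds, but if existing data come from freshly spiked soil, match that and correct afterwards.

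The preliminary trial should run for the full duration, with well replicated controls and four or five widely spaced concentrations. It should show that controls meet the validity criteria, that juveniles can be recovered, and roughly where the EC50 lies, which may differ tenfold or more among soils. Reserve the definitive portion first. If a soil fails, use a more tolerant species across the set, such as Folsomia candida for acid soils, since amending it defeats the purpose.

For definitive tests, use at least eight concentrations spaced by a factor of about 1.8, with extra controls. Keep temperature, food and animal age constant, and replace water weekly by weight. Include artificial soil controls in every batch, and one full artificial soil series to link with existing data. Report EC10 and EC50 values against measured concentrations, with extractable or pore water metal to explain differences.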